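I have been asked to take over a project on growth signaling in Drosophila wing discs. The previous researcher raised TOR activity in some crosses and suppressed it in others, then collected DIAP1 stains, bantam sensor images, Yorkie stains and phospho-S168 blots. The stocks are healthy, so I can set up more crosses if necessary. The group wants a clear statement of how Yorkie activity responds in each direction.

These signals arise at different distances from Yorkie's actual work. Phosphorylation and localization affect its access to the nucleus, enhancer binding lets it drive transcription, and DIAP1 protein and bantam activity come afterward, subject to other controls.

High TOR can lower those last two without detectably changing Yorkie activity. Since both restrain apoptosis, one death-promoting response could move them together, so their agreement won't identify the cause. Low TOR makes Yorkie more nuclear and less phosphorylated while binding and transcription decline. I therefore need new crosses.

1. Most importantly, I will measure fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, using Yorkie knockdown to prove that each can register a decrease. I need several because ex-lacZ can overlook TOR inhibition at 25°C and respond only with stronger induction at 29°C.
2. I will set DIAP1 staining against diap1 transcription. Protein loss with steady reporters would suggest regulation that bypasses Yorkie.
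3. I will read the localization images and S168 blots only beside the reporters. Unproductive nuclear accumulation seems confined to the pouch, so I will score regions separately.
4. Where results conflict, I will immunoprecipitate Yorkie-bound chromatin, with IgG, unrelated-locus and knockdown controls. That takes 150–200 discs per genotype, and normal enrichment at diap1 is only two- to threefold. Inducing TOR inhibition throughout grown discs 8–10 hours before dissection should provide enough tissue.
5. I will stain high-TOR discs for active caspase, since death can conceal extra growth. Then I will restore DIAP1, bantam or both at levels that cause no overgrowth alone. If growth was masked, restoring both could roughly double disc size.

I will claim reduced Yorkie activity only if reporters fall, preferably with lower occupancy and stable unrelated genes. Until then, I can report any DIAP1 and bantam decreases under high TOR as probably Yorkie-independent. That interpretation rests on limited, mostly qualitative negative evidence, and the mechanism is unknown, so my own controls matter.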